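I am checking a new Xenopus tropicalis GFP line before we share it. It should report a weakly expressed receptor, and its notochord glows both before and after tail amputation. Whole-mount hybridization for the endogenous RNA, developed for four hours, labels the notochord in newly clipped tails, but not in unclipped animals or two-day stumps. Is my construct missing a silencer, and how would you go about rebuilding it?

Hold off on rebuilding. Your RNA stain agrees with GFP in the only animals whose notochords were open. Intact and healed notochords admit reagents poorly, so the reporter may be right.

Most importantly, work out the staining conditions on the two-day stumps. Digest with proteinase K for 15 minutes, trying 10 µg/mL at room temperature first and adjusting to preserve the blastema and its covering. Lengthen each wash in PBS with 0.2% Tween to 10 minutes. Then leave the samples in BM Purple with levamisole for about 24 hours, unless matched sense samples begin to color. A blank at four hours settles nothing. Include newly clipped tails as positives and accept that they may overstain.

Next, fix unclipped animals and snip their tails afterwards. Specific staining there shows that the RNA was present without any injury.

This schedule rests on sparse, qualitative evidence and may leave access unequal, so compare the locations of stain and GFP without ranking intensities. If they still disagree, hybridize on sections before judging the line.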